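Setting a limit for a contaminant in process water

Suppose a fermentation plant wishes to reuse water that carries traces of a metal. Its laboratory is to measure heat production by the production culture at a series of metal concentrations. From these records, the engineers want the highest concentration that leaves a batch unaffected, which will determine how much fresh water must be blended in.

A limit protects only the stages of growth that were examined in setting it. Because a production batch runs to completion, a limit based on initial growth rate may be too generous. Uranyl, for example, suppresses the second heat-flow peak of one Lactococcus lactis strain at doses that scarcely alter early growth. Other pairings of metal and organism must be tested individually.

Begin with vehicle controls and two concentrations bracketing the expected range, in triplicate from a common inoculum in production medium. Follow the heat flow back to near baseline and subtract cell-free metal blanks. Plot it against cumulative heat, a measure of biomass formed, and read lag from a separate time plot.

Where the curves match, or one multiplier of heat flow accounts for the difference, initial rate and lag are adequate at those concentrations. Where later peaks depart further than both replicate scatter and the initial slope allow, score their heights and positions throughout the concentration series.

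Set the limit from the most sensitive phase, and calculate the blending ratio from that limit.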